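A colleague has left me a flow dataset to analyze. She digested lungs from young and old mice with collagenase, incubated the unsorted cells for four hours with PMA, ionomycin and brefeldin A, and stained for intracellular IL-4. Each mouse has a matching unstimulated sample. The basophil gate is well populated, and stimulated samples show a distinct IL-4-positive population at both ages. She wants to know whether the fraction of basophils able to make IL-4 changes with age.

With lung digests, I first ask whether the stimulus worked. The anti-CD200R3 antibody Ba13 can leave capable basophils looking inactive in this material, and for a release assay I would choose anti-FcεRIα (MAR-1) at 1 µg/mL for 3 hours. That problem does not appear in every laboratory, so I would test the two side by side if we ever used antibodies.

She used PMA and ionomycin, however. They activate protein kinase C and raise calcium without any surface receptor being crosslinked, and the cells plainly responded. I have no reason to repeat the experiment with another trigger.

I will do the ordinary analysis. I will gate live, single basophils consistently across samples, excluding c-Kit-positive mast cells, and set the IL-4 boundary from her controls. For each mouse, I will subtract the unstimulated percentage from the stimulated percentage. Then I will compare ages with the mouse as the unit and report the difference with a confidence interval, describing it as capacity to make IL-4 under chemical stimulation.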